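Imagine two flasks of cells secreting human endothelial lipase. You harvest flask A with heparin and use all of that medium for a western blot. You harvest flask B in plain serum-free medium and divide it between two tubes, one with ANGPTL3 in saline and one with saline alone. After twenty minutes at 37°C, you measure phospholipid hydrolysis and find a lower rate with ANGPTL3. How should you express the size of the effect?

Use the saline tube as your baseline, and report inhibition as 1 − (ANGPTL3 rate / saline rate), with blanks subtracted. You would need an additional baseline if some of the enzyme had been warmed with heparin, which at 1 U/ml can hasten the soluble enzyme's decay while blocking ANGPTL3. Here, though, all the heparin went to the blot. Both assay tubes came from flask B and spent the same twenty minutes warm, so the saline tube already accounts for spontaneous loss. You can attribute the difference to ANGPTL3.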